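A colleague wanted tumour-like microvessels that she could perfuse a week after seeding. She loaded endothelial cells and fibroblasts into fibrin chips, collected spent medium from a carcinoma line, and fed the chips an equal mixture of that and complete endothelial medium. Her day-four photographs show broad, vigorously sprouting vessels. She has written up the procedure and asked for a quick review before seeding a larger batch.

The equal mixture stands out, because half-strength conditioned medium tends to keep vessels sprouting and widening until they perfuse unreliably. Vigorous growth on day four says little about flow on day seven.

She should use about one-third. The next batch should receive complete medium for 24 hours, after which every chip, including controls, loses supplemental VEGF and FGF. From 48 hours, she should mix 1 mL conditioned medium with 2 mL fresh medium carrying the remaining supplements at 1.5 times normal strength.

Withdrawal is the starting schedule because one-third is known to work with it. Some labs obtain perfusable unconditioned networks with the factors left in, however, so she should pilot both schedules, each with and without conditioning.

The dose limit rests on qualitative evidence from one tumour line. Before scaling up, she should therefore include a lower fraction and a matched cell-free medium control. An acceptable dose gives tortuous, widened vessels that carry 70 kDa dextran across an attached gel on day seven. Stronger tumour-marker staining cannot substitute for that check.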